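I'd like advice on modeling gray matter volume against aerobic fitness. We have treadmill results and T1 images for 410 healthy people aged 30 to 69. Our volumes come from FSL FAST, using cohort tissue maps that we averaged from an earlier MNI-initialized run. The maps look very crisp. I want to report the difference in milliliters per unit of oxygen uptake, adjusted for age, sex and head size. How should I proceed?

Regenerate the volumes before fitting that regression. MNI initialization can make FAST undercount gray matter and overcount white, and your cohort maps inherit part of that error however crisp they look. Covariates are not guaranteed to remove it.

Segment every bias-corrected, extracted brain natively with no priors, and look for repeated mislabeling. For each decade, make a template by matching gray matter intensities, aligning rigidly to MNI and averaging, then iterating nonlinear registration and averaging until it stabilizes. Warp the new partial volume maps there and average by tissue. Register those priors back to each person and run FAST with `-A`, the transform in `-a`, and `-P`, so they also inform the final classification.

Gray matter volume is the sum of the gray partial volume map times voxel volume. Regress it on oxygen uptake and your covariates.

Refit using prior-free and MNI-seeded volumes to see how sensitive the slope is. Establishing accuracy takes manual labels on held-out scans, especially for your older participants, where support is largely indirect. No established correction factor can rescue the old numbers.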